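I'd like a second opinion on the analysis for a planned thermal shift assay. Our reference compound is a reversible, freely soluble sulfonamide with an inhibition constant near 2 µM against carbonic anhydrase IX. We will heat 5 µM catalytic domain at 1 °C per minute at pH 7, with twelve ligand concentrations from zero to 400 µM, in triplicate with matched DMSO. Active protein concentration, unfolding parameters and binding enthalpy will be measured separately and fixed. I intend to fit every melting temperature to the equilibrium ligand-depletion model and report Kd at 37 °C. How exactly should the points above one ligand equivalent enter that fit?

Is the protein saturated at one equivalent? No. Taking Kd as roughly 2 µM, with protein and ligand both at 5 µM, I get about 54% occupancy. Affinity will differ at the melting temperature, but one equivalent still marks no special boundary.

Should the melting temperature plateau once occupancy is high? Not for a reversible ligand that binds only the folded state. Unfolding releases the ligand, and that becomes less favourable as free ligand rises. I therefore expect the melting temperature to keep climbing, roughly with the logarithm of concentration. The upper points carry real information.

Could anything here defeat that expectation? Covalent or extremely tight binding can give separate transitions for free and bound protein. A reversible micromolar sulfonamide makes that unlikely. Its exchange should also be fast compared with heating at 1 °C per minute. Could precipitation flatten the curve? The compound is freely soluble. Could solvent create a trend? The DMSO is matched.

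What about irreversible unfolding? It can make an equilibrium treatment approximate. But I see nothing here suggesting a failure specific to the higher concentrations. Is extrapolation to 37 °C poorly constrained? Binding enthalpy and unfolding parameters are the main inputs, and you are measuring them separately. Fixing active protein concentration also anchors the depletion correction.

How should that correction behave across the series? It matters most at low ligand. At 400 µM, the protein can remove only about 1% of the total. The same mass balance covers both ends smoothly.

I am fairly confident your analysis will work as planned. Enter every point above one equivalent at its actual total concentration, and let the model calculate free ligand. Use the same weighting rule as for the lower points, with no cutoff or imposed plateau. Fit all twelve concentrations together and report Kd at 37 °C.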